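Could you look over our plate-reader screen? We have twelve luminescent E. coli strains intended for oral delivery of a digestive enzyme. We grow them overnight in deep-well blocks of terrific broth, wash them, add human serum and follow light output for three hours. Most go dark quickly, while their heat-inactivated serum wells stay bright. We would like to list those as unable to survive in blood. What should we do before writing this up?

Add a second growth block first. Whatever the readout, E. coli killed after rich broth can multiply in serum after minimal medium. Grow every strain and control from washed starters in both your broth and M9 with 0.4% glucose, without unnecessary supplements. Match growth phase, wash and expose immediately. Verify the light signal by plating, and judge each strain by its highest final-to-initial CFU ratio in normal serum. Limited mouse evidence suggests that gut cells resemble M9 cultures, so confirm finalists, if possible, with uncultured bacteria from singly colonized mice's feces.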